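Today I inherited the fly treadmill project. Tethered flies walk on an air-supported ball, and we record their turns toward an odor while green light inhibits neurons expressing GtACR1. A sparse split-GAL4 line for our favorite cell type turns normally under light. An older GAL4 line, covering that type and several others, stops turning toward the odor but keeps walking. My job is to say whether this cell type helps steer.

Writing "no role in steering" could wrongly clear a cell whose neighbors cover for it. I will keep the older line and remove inhibition from just our cell type, using an independent LexA driver to express GAL80 there. If turning returns under light, that type contributes within a larger circuit. I need images confirming that GtACR1 disappears only there, plus normal turning with the light off. Redundancy would remain tentative, since the sparse driver might merely inhibit less strongly. Recording from the cells in both lines would check that.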